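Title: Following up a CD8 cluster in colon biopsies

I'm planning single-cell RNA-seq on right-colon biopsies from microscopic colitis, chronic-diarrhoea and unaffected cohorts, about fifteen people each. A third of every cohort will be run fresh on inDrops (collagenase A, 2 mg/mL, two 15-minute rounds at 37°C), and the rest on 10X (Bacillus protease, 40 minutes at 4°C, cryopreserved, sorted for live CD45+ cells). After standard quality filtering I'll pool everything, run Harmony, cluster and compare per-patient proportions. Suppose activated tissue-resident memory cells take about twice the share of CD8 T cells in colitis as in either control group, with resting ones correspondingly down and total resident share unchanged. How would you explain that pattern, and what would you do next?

Warm collagenase digestion can induce FOS, JUN and CD69, mimicking activation. However, every cohort has the same one-third processed warm, so this is unlikely to produce a colitis-specific doubling. The diarrhoea controls also argue against a nonspecific effect of diarrhoea. Reciprocal changes within a stable resident share suggest a change of state, although selective expansion or replacement could contribute.

The best explanation is local activation of resident CD8 cells in microscopic colitis. Next, estimate the effect per patient with platform as a covariate, stain independent biopsies for CD8, CD103, granzyme B and Ki-67, and use paired TCR sequencing to test whether resting and activated cells share expanded clones.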